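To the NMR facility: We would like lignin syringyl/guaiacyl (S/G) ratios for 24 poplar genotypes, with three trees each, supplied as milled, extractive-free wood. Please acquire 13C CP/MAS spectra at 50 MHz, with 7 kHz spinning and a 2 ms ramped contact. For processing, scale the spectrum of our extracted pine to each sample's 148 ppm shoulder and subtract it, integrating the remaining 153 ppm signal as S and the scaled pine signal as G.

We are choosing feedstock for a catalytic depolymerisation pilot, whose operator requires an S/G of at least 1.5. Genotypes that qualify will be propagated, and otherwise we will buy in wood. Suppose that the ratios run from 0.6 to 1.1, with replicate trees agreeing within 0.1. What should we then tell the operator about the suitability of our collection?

Ratios of 0.6 to 1.1 would seem to rule out every genotype, but they are low for poplar, whose lignin is usually richer in S than G. Agreement within 0.1 makes noise and variation between trees unlikely explanations, though it says nothing about a bias shared by all the samples.

I can set aside spinning sidebands, since 7 kHz at a carbon frequency of 50 MHz puts them 140 ppm from their parent peaks, clear of this comparison. Extraction should have removed most interfering phenolics. Cross-polarisation is not strictly quantitative, but both signals come from similar unprotonated, oxygen-bearing aromatic carbons, so I doubt a 2 ms ramp would distort their ratio greatly.

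The subtraction troubles me more. Scaling pine to the 148 ppm shoulder treats that entire shoulder as G. Yet syringyl carbons 3 and 5 appear near 153 ppm only when the unit is etherified at position 4. With a free phenol there, they move to about 147 to 148 ppm. Those S units are therefore lost from the numerator and added to the denominator. The oversized pine spectrum then removes some real S intensity at 153 ppm as well.

This could easily change the decision. If a fifth of the S signal fell in the shoulder, a true ratio of 2.0 would read about 1.1, and a true 1.5 about 0.9, even before that extra subtraction. I don't know the actual fraction, and it may differ among genotypes, so I cannot apply a correction or fully trust the ranking. I expect the method to read low, though results on this differ between labs, and I am much less sure how many genotypes really pass.

I would tell the operator that suitability is not yet established, because these figures probably underestimate S/G and some of the collection may well qualify. Hold off buying wood, and measure the 24 genotypes by whole-cell-wall HSQC, which separates S and G through their protonated ring carbons. Agree with the operator beforehand how the 1.5 limit applies to that method, and choose what to propagate from those results.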